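A surface chemist would naturally suppose that twice as many particles on a quartz sensor give twice the damping and twice the frequency shift, leaving their ratio alone. I read that tethered particles break this rule by interacting through the liquid. Damping lags behind, so heavier binding makes each particle look less dissipative.

My other reading is on bats. Torpor is scored against skin temperature just before the evening flight, when the animal is presumed warm. At cool sites the skin can still be cold, which drags the threshold down and conceals torpor.

I see no common mechanism, only a common bet that the reference behaves as the calculation requires.

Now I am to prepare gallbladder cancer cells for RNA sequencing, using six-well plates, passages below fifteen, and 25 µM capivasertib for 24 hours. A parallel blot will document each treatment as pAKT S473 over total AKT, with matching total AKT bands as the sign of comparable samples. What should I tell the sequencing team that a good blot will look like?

I am making that bet on total AKT. As with the sensor, the division is supposed to remove only the amount of material. As with the bat, the state that I want to detect may pull the reference down. The consequence differs, though: my ratio would be inflated, and well-treated samples would look unfit to sequence. Nor do I need a fitted curve or a new temperature-style threshold, since the lane offers independent references.

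Capivasertib can lower total AKT under just these conditions. I will tell the team to expect even actin and reduced pS6, with total AKT either lower or unchanged. I expect pAKT to rise, but it falls in some settings, so about three pilots will settle that and the numerical limits. Samples go for sequencing when loading is even and pS6/actin is below matched vehicle, with pPRAS40 confirming inhibition in the pilots.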